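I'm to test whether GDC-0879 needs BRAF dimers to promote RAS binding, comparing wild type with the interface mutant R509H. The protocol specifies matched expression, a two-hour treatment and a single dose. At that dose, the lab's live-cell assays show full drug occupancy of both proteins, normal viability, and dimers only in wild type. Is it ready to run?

I'm relying on one mutation to remove exactly one ability. Parts of a protein depend on each other, so a second ability can go too, and the first gets blamed for everything. Here the second would be drug binding. R509H weakens the binding of type I inhibitors like this one about four- to sevenfold, though it spares type II binding. A silent mutant could just be short of drug, and I'd wrongly call that dimer dependence.

For that to happen, though, the mutant has to carry less drug than wild type during the experiment. Ours doesn't: occupancy is measured for this compound, in cells, at this dose, and both proteins are full. The mutant's dimers are also gone, so a lost response would support dependence, and a retained one independence. I'll run the protocol as written.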